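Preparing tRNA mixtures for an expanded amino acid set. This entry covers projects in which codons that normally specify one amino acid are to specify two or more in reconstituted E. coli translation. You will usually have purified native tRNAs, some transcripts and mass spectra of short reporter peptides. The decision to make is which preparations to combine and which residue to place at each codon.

Every reporter spectrum records a contest among tRNAs, with peak intensities reflecting how often each won.

1. Transcribe every competing isoacceptor. This is the key choice, because replacing only the broad wobble readers leaves strong native tRNAs that can invade the transcripts' codons.
2. Use hyperaccurate S12 ribosomes too, since transcripts also misread. They block third-position G:A but pass C:A (anticodon base first), so step 1 remains necessary and A-ending codons need attention.
3. Attach a different isotopologue to each tRNA to make it traceable. Check for equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry, because excess skews the contest.
4. Incubate each codon's reporter for 30 minutes at 37 °C with about 5 µM of each tRNA. Withhold that amino acid and its synthetase to prevent recharging.
5. Remove natural isotope overlap between peptides within four daltons, then divide each intensity by the total to identify the dominant reader.
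6. Verify assignments on a combined template with the final residues, which may alter competition. Experience covers only leucine and valine in vitro, and some codons may remain shared.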